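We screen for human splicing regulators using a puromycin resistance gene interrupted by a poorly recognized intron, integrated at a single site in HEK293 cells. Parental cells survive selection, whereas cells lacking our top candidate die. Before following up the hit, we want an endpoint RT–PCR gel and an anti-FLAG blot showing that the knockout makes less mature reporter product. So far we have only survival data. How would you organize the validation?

Use a moderately efficient intron for the gel and blot, and reserve the screening intron for survival assays. A trace of resistance enzyme may protect parental cells without producing a visible band. Your screening reporter could therefore look almost entirely unspliced in both lines, disguising a real defect.

To locate that middle range, make several versions with progressively better splicing, and integrate each at the same site in both backgrounds. Measure survival, RNA and protein for all of them, collecting molecular samples without puromycin. Yeast spacing rules may not transfer, so let parental output decide. You want an unmistakable parental band that drops in the knockout, even if both lines now survive the drug. Report all versions together, with the most efficient serving as the detection control.

For the original reporter, add exon-junction qPCR, checking specificity against intron-containing and intronless plasmids. Normalize to another transcript from the integrated vector. With amplification efficiencies near 100%, abundance is 2^(reference Ct − spliced Ct). Do not discard the hit because two lanes are empty.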